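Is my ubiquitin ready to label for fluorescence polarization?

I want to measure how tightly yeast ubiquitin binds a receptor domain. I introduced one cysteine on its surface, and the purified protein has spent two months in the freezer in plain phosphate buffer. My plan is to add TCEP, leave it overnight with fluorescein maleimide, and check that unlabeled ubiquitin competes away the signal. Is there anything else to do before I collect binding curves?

Best answer: Run a nonreducing gel first. Stored surface cysteines can form disulfide dimers, which sometimes survive TCEP. Try 10 mM DTT for 30 minutes at room temperature, and confirm that the band at twice the monomer mass disappears. Desalt thoroughly, since DTT consumes maleimide, then immediately label with fivefold excess dye for two hours at room temperature near pH 7.4. Overnight incubation can put dye on lysines, and that probe may still pass your competition test. Verify that only the cysteine carries dye by tryptic digestion and tandem mass spectrometry.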